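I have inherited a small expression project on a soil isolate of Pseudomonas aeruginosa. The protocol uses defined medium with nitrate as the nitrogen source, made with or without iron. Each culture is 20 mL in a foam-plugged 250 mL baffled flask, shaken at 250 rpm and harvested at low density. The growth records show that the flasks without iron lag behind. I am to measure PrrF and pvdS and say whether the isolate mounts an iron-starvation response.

What leaving out iron does to these transcripts depends on how the cells respire. Anaerobic cells living on nitrate can almost stop growing while PrrF and pvdS hardly move. In that case I would distrust poor growth as evidence, and add the Fe(II)-binding protein calprotectin to replete medium to get growing, responding cells.

My medium does contain nitrate, but these are shallow, dilute cultures shaken hard in air. They are respiring oxygen and using nitrate for nitrogen. Omission works aerobically, so I will keep the protocol. Calprotectin would only complicate the interpretation by binding other metals.

I will acid-wash the flasks, wash the inoculum, and start independent cultures of both arms at equal density. I will extract RNA while they are still growing, normalize to reference transcripts that are stable across the arms, and compare against the iron-fed cultures. Labs do not all see the same behavior, so I will check growth and induction in this isolate myself. A clear rise in both transcripts will count as a starvation response.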